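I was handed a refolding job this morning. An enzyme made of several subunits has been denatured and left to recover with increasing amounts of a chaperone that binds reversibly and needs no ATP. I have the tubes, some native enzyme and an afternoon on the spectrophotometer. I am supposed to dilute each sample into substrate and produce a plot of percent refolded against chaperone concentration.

A chaperone-bound subunit can be practically folded yet show no activity until it finds its partners. Rebinding slows that search, so initial rates would shortchange my high-chaperone tubes most. I'll therefore pilot the top concentration and record well beyond the lag, even if it exceeds ten minutes. For each trace, I'll take the steepest sustained straight portion. My yield is 100 times that slope over the matched native slope, both blank-corrected. Since the evidence comes from GAPDH with trigger factor, I'll also check that activation clearly outpaces refolding from denaturant.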